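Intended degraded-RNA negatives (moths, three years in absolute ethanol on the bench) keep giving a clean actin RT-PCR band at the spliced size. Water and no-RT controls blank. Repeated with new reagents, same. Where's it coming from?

Most likely it's coming from the moths. Absolute ethanol dehydrates tissue and suppresses RNases, so amplifiable RNA can survive for years, even at room temperature. Actin is abundant, and endpoint PCR needs only a few templates spanning the amplicon. The spliced size and blank controls argue strongly against genomic DNA or stray PCR product.

The other real possibility is carryover of fresh RNA during extraction, which water and no-RT controls would miss. Extract a leg or piece of thorax with clean tools on a day without fresh samples, and take an extraction blank through RT and PCR. If the blank amplifies, decontaminate the pestles, forceps and pipettes. If only the moth does, accept the signal as real. Sequencing the band also helps if your positives are a different species.

To see how degraded the RNA is, compare amplicons of roughly 100, 300 and 800 bp by RT-qPCR against fresh material. On a Bioanalyzer, look at fragment sizes rather than RIN, since moth 28S splits on heating even when intact.

For a dependable negative, digest an aliquot with RNase A for 30 minutes at 37 °C, away from your RNA bench, and clean it up. For a degradation series, heat RNA at 94 °C in magnesium-containing buffer for increasing times. Keep the remaining moths in the freezer, as they may be usable samples.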